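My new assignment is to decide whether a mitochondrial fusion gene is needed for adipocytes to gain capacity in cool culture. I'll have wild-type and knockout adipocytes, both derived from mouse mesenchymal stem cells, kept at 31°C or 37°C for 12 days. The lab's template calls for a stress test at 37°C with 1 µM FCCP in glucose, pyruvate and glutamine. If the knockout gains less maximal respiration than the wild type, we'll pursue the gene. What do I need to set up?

The template's 37°C assay would erase my positive control. Cool-adapted wild-type cells exceed their warm-grown counterparts in maximal respiration when assayed at 31°C, but match them at 37°C. A knockout that couldn't adapt might therefore look normal.

I'll run all four culture groups at both assay temperatures, subtracting respiration left after rotenone and antimycin. Within each temperature, I'll calculate adapted minus unadapted maximum for each genotype, then compare those gains. I can't predict the knockout's response to warming, so I'll report both comparisons with their temperatures and judge the gene where the wild-type gain is visible.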